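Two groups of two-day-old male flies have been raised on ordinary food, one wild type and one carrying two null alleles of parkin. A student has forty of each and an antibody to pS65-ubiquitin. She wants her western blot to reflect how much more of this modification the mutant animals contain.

Most people would first isolate mitochondria to concentrate the signal. Consider, however, what reaches the gel.

Let H be the mark on normal mitochondria, assumed similar in both genotypes, and D the mark on the mutant's swollen, disrupted ones. The true ratio is 1 + D/H. If a preparation recovers fractions h and d of these pools, with similar protein yields, the observed ratio is (hH + dD)/(hH) = 1 + (d/h)(D/H).

The excess is thus scaled by d/h. Damaged mitochondria probably sediment abnormally, making d much smaller than h and hiding most of the effect, although the loss is unquantified. Loading more leaves d/h unchanged. Normalising to ATP5A also fails, because it mainly tracks healthy organelles.

To bring d/h towards one, dissolve both populations before separating anything. Bead-beat ten whole flies in 180 µL of cold RIPA with protease and phosphatase inhibitors. After 10 minutes on ice, clear twice at 21,000 × g, blot 30 µg and normalise to total protein. To locate the loss, she can blot every fraction beside this lysate.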